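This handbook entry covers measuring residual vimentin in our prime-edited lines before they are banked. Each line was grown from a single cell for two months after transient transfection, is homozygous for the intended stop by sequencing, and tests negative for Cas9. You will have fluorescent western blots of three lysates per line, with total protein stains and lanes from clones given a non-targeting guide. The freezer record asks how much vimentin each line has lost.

1. Compare each line directly with the non-targeting clones. A nickase-only control matters in recently transfected pools, where targeting alone may lower protein and exaggerate editing. These lines no longer contain Cas9 and their genotype is known, so the ordinary comparison holds.
2. Divide each unsaturated vimentin band by its lane's total protein, because loading varies.
3. Calculate loss as 1 − edited/control using those normalized values, since the ratio is the fraction remaining.
4. Enter the mean and spread of the three lysates, so later users can judge the precision.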